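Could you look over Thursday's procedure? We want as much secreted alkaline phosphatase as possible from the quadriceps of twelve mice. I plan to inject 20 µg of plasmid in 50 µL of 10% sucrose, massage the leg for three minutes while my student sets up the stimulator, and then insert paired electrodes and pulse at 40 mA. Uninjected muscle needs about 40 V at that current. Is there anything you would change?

Drop the massage and pulse the moment the injection is finished. Sucrose strengthens your field by lowering conductance, but muscle reverses this within about five minutes. One minute can lose you about half your expression, and three would probably forfeit most of the field gain.

1. Have your student arm the stimulator beforehand. Your baseline is 40 mA/40 V = 1.0 mS. Allow about 80 V so that the current holds when conductance falls.
2. Fix the electrodes to the injection needle if possible, so that no second insertion is needed.
3. Inject, center them in the bolus and fire. Log the delay and match it across all twelve mice.
4. Divide delivered current by measured voltage. Your baseline divided by this conductance approximates the field gain. If 40 mA still needs only 40 V or less, assume no gain and look for a late pulse, misplaced tips or leakage.

The recovery rate is thinly documented and may differ with your electrodes. Before Thursday's cohort, compare conductance and reporter output in separate mice pulsed after zero, one and five minutes.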